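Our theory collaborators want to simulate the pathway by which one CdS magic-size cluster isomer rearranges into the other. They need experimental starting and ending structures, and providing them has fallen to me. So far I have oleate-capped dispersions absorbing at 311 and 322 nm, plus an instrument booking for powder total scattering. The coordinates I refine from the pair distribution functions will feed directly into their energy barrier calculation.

Their barrier will mean little unless each powder contains one intact isomer. Simply precipitating my dispersions is risky, because isolating oleate clusters can produce some ordinary dots. My refinement would treat that extra order as part of the cluster, and the simulation would inherit the error.

So I'll build both samples from a phenylacetate precursor and use the minimum washing that clears free ligand. The case for this is only qualitative and may not carry over to our lab. I'll follow a test portion through every wash and drying, requiring a stationary, narrow peak and nothing new at longer wavelengths. I should also tell the theorists that matching spectra don't prove both ligands give identical cores.

Temperature could blur my two endpoints as well. Dry material can drift from 322 to 311 nm at 15 °C and go the opposite way at 50 °C. Each sample therefore gets its own controlled conditions for quick vacuum drying, brief storage and scattering. Before sending coordinates, I'll repeat the spectra and make sure sharp correlations die out by 10–20 Å.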